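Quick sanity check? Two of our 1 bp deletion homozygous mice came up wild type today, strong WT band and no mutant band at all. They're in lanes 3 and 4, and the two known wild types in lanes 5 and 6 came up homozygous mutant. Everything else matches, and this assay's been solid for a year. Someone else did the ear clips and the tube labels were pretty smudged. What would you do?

This looks like a sample swap between the two pairs, and your assay is probably fine. Two clean, reciprocal mismatches with smudged labels fit a mix-up, whereas contamination would usually give both bands.

I'd take fresh clips from all four mice, checking each animal's ID against its cage card and labelling the tubes yourself. Run them with previously verified wild-type, heterozygous and homozygous DNA, plus a water control. If you also run the four old lysates alongside, one gel will show where it went wrong:

- If the fresh clips match your records and the old lysates are still reversed, the tubes were swapped at clipping or lysis. This is my bet.
- If both sets now match your records, the swap happened during PCR setup or gel loading.
- If the fresh clips are still reversed and the controls are right, the mice or their records were probably mixed up. Check the ear marks, cage moves and parents' genotypes, and Sanger sequence across the deletion if doubt remains.

Hold off breeding, culling or using those four until you have the result, and don't change their records on today's gel. I'd also re-clip any others with doubtful labels, since a swap involving mice of unknown genotype wouldn't show. An ethanol-resistant marker or printed labels should stop the smudging next time.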